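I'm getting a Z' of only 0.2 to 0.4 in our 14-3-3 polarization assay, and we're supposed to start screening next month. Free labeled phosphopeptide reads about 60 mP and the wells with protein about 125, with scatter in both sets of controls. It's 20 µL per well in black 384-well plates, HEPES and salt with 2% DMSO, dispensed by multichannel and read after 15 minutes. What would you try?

I would first add 0.01% Tween-20 and use nonbinding plates. Your buffer has no detergent, and sticking and uneven menisci would explain scatter in both controls. Dispense from bulk premixes by reverse pipetting, spin the plate for a minute at about 1,000 g, and read at 15, 30 and 60 minutes to see when it settles.

Next, check the signal. Tracer intensity should be at least ten times the buffer blank, so raise the concentration if needed, staying below the Kd if you can. Optimize gain and read height, and increase the flashes. Rereading one plate tells you where to concentrate: wells that jump between reads mean reader noise, while consistently odd wells mean dispensing or bubbles. If the outliers follow particular tips, service the pipette or use a dispenser.

Your 65 mP window is also modest, requiring standard deviations of about 5 mP for a Z' of 0.5. Repeat the protein titration in the new buffer and work at about 70 to 80% bound, since more costs sensitivity to inhibitors. At 100 mP, your present scatter would give roughly 0.5 to 0.6.

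If the plateau really is near 125 mP, the dye is probably too mobile. Order a peptide with the label closer to the phosphorylated residue now, so it arrives before the screen.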